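Dear Tomas,

One percent Empigen is a detergent wash that supposedly leaves only proteins directly attached to RNA. Yet the exon junction complex, which closes around spliced RNA and locks, comes through it, and even a subunit held there indirectly will still pull the RNA down.

Protein chemists meet a similar surprise when they dissolve thin tissue supports with collagenase. Collagen IV is cut into fragments that their searches ignore, but it remains a major signal, probably thanks to end domains that the enzyme spares. Both treatments destroy a great deal while leaving the thing detected. That brings me to your fieldwork.

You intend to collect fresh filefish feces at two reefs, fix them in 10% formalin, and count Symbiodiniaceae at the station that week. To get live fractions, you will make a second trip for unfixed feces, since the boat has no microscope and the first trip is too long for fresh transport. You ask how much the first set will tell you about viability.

Possibly as much as the second. You are adding a whole workaround on the premise that a treatment wipes out a signal, and such premises often underrate what persists. Read formalin for the detergent or enzyme, and dye exclusion for the surviving complex or domain. The resemblance is one of pattern only, since nobody knows what persists in these cells. Still, you risk spending a trip on information already in your tubes.

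Expect two colours. Symbionts alive at fixation in 10% formalin reportedly remain golden-brown in trypan blue, while those already dead go blue. As the support is slim, fix healthy and heat-killed symbionts first, and store them as long as your samples. Give them and a known mixture five minutes in 0.16% dye. If they read correctly, stain the fixed feces, calculate brown/(brown + blue) per fish, and cancel the second trip.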